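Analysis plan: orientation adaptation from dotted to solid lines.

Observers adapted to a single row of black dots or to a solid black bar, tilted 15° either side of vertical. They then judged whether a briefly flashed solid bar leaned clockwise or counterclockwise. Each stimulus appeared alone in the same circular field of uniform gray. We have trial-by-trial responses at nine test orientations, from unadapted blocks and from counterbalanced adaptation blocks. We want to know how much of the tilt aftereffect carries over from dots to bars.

The first decision is whether a test on gray gives a fair measure of transfer. It can underestimate transfer when the adaptor has a different background, as when an illusory contour is formed by a field of lines that vanishes at test. Such a change can weaken the aftereffect even at equal mean luminance. Here the dots are the adapting figure itself, and the same gray surrounds every stimulus. The backgrounds already match, so we will use the standard analysis without adding displays.

1. For each observer, tabulate clockwise responses by test orientation, keeping baseline, adaptor type and adaptor direction separate. Code clockwise angles as positive.
2. Fit P(clockwise) = 1/(1 + exp(−a(x − b))) by maximum likelihood, where x is test orientation, a is the slope and b is the orientation that looks vertical.
3. Plot each fit over its response proportions, and check that the tested orientations bracket b. Inspect the slopes, since a shallow curve makes b less precise.
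4. Subtract baseline b from each adapted b. Reverse the sign for counterclockwise adaptors, then average the two directions, so that positive values indicate repulsion.
5. Estimate the mean dot-to-bar aftereffect and its 95% confidence interval across observers. Compare it with the bar-to-bar aftereffect using paired differences.
6. Express transfer as the mean dot-to-bar aftereffect divided by the mean bar-to-bar aftereffect, provided the latter is well above zero. Obtain an interval by resampling observers. This ratio is fair because both terms come from matched backgrounds.

A reliably positive dot-to-bar shift will count as transfer. A shift near zero with a narrow interval, alongside a clear bar-to-bar effect, will be reported as little or no transfer for these stimuli. A wide interval covering both zero and substantial transfer will be reported as inconclusive.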